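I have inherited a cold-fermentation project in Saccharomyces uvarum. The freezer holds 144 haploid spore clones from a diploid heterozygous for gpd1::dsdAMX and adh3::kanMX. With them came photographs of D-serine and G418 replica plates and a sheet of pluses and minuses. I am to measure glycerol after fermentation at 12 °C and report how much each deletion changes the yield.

My GPD1 estimate will only be as good as the sorting of clones, and that currently rests on D-serine growth. This selection depends on nitrogen source and uptake, and it can miscall far more clones than G418. Random, symmetric errors at rate e multiply an effect by about 1 − 2e when alleles are balanced, so mislabeling one clone in ten would cost me a fifth of it. Well-behaved parents and an even split would not warn me.

I will therefore run colony PCR on all 144 frozen stocks. One flanking primer, one cassette primer and one GPD1 internal primer will give a different product size for each allele. Both parents and water go in every run. Blanks get repeated, and double bands mean restreaking and checking ploidy. For ADH3, I will sample about 30 clones across the classes and type the rest if I confirm an error.

Evidence on these miscalls is thin, and I have no rate for this species, so I will tabulate plates against PCR. After retesting conflicts from single colonies, I will group the yields by confirmed genotype and leave unresolved calls missing.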